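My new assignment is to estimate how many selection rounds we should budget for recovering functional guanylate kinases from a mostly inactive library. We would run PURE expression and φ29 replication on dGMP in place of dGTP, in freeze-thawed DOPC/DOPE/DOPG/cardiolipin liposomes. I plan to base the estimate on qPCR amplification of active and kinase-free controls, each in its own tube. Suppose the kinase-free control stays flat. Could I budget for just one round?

That flat control would mislead me. Once producer liposomes share its tube, kinase-free DNA gets copied substantially despite being packaged separately, so my budget must allow for inactive survivors.

I need freshly coated beads carrying DOPC/DOPE/DOPG/cardiolipin/cholesterol at 35/25/8.5/1.5/30 mol%. Cholesterol partly repairs the selection, giving around double the active-to-inactive amplification ratio in an even mix of separate preparations. That single-round figure doesn't tell me our library's enrichment. I'll cost the project with this membrane and set the number of rounds from the enrichment we measure with the genotypes together.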